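An RNA biochemist would naturally assume that the detergent Empigen strips away every protein not directly bound or crosslinked to RNA. The exon junction complex, however, closes around spliced RNA like a padlock and withstands it. Even a subunit attached through its neighbours still pulls the RNA down.

A proteomics worker may similarly write off biotin-tagged tissue after staining it with avidin and Deep Space Black, believing the tags blocked. Yet it yields a protein profile close to that of unstained tissue, probably because hot detergent removes the avidin and spares the bonded biotin.

By different routes, a securely held feature comes through processing that was expected to defeat it.

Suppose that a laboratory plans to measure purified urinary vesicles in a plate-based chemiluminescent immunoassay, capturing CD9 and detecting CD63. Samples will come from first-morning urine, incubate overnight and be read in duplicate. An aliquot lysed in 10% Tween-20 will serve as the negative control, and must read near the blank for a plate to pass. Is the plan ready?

The pass rule equates losing the vesicle with losing the signal, although well-secured parts may persist. Tween-20 stands where Empigen or the stain did, and two proteins sharing a shred of membrane resemble the locked complex or bonded tag. If such shreds remain, valid plates will fail.

With plasma vesicles in CD81–CD63 digital bead assays, Tween-20 can even raise the signal, almost threefold at 15%, probably through fragmentation. About 20 minutes of sonication brings it near background. For urine, other markers and a plate reader, both outcomes need checking.

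Before starting, the laboratory should compare its Tween-20 control with detergent-free aliquots sonicated, with cooling, for 0, 5, 10, 20 and 30 minutes. Sonication is the better-supported candidate. It should be adopted at the shortest time that plateaus near the blank, provided single-protein assays still detect both antigens.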